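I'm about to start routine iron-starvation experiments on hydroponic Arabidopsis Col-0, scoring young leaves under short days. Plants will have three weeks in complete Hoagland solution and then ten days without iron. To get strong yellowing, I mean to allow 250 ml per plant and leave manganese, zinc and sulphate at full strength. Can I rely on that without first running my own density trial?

Yes. Your accession, day length, culture system and choice of leaves are the ones in which this approach is known to work. Crowding weakens chlorosis, and your 250 ml sits comfortably within the 100–400 ml per plant that you can use without a trial. Keeping manganese and zinc undiluted preserves their share of the yellowing.

Hold volume per plant and solution changes constant across treatments, include your normal iron-supplied controls, and add containers whenever you need more replicates. Go straight to the main experiment.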